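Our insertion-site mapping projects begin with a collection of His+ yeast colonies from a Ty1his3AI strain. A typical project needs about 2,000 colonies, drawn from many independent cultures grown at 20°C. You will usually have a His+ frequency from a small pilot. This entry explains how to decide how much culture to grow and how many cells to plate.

1. **Check how the pilot was harvested.** Its frequency applies only to similar growth histories. Entering stationary phase can reduce apparent rates about sixfold, although this varies with background.
2. **Grow both pilot and production cultures from 5,000 cells/mL to a verified mid-exponential density, such as 10⁷ cells/mL.** Matching phase and doublings makes the pilot predictive.
3. **Divide the colony target by the frequency.** At 10⁻⁶, 2,000 colonies require 2 × 10⁹ viable cells, or 200 mL in total. Gain cells through volume, since waiting can lower the yield per cell.
4. **Plate at harvest.** Expansion at 30°C suppresses new events while the existing His+ fraction declines with each doubling.
5. **Calibrate any unavoidable expansion.** Measure frequency before (f0) and after (f1). Retention per doubling is w = (f1/f0)^(1/g), and similar expansions should give f0 × w^g. Obtain g as log2 of the fold increase in colony-forming units, because many stationary cells never restart.
6. **After expansion, also plate three and ten times the original cell estimate.** These brackets help cover uncertain losses.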